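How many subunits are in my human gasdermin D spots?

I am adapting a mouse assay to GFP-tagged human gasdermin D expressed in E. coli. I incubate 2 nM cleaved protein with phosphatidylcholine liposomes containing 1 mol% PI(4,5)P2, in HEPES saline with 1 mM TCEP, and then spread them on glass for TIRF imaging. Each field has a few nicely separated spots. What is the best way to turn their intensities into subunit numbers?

Best answer: Repeat the incubation without TCEP before fitting anything. With 2 nM mouse protein, 1 mM TCEP, DTT or 2-mercaptoethanol can markedly suppress stable membrane binding. Uninserted protein washes away, so your tidy spots could be an unrepresentative remainder. Findings differ between labs, and human protein needs its own check.

Prepare three samples: cleaved without reductant, cleaved with 1 mM TCEP, and uncleaved. Work out carryover from both gasdermin and caspase stocks by dividing each stock's reductant concentration by its dilution factor, and exchange buffers if needed. Incubate with liposomes for an hour, form bilayers, and compare spots per area. If TCEP lowers the count, leave it out.

Only then fit Gaussians at integer multiples of single-GFP brightness, correcting for dark tags.

If the TCEP was meant to protect cysteines, find out their state first, because even bacterially expressed gasdermin D can be S-acylated. Block free thiols with N-ethylmaleimide, cleave thioesters with hydroxylamine, capture the exposed thiols and immunoblot. Include a hydroxylamine-free control and C191A, the human counterpart of mouse C192A.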